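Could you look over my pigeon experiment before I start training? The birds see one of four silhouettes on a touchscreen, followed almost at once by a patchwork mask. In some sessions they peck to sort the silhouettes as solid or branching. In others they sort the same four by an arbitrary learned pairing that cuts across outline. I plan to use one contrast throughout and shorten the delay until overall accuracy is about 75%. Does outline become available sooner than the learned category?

First find out whether the birds detect each silhouette equally well. If the patchwork swallows the branching ones, a bird can earn food by pecking "branching" whenever it sees nothing. That trick is useless for the learned pairing, so outline would look faster, and overall accuracy would never reveal why.

Train a present/absent response with half the trials blank. Jitter the mask's position and interleave all silhouettes at delays from chance to ceiling. For each bird, silhouette and delay, compute d′ = z(hit rate) − z(false-alarm rate) from the shared blanks, with bootstrapped intervals.

Compare silhouettes at the middle delays, where differences show. Thicken the weak ones or raise their contrast, and retest until detection is similar. Then keep each silhouette's settings fixed across both tasks, at common delays that avoid floor and ceiling.

This remedy is reasoned rather than proven, so keep a detection block in the main experiment and inspect errors by silhouette. Even with detection matched, the two tasks may need different visual features.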